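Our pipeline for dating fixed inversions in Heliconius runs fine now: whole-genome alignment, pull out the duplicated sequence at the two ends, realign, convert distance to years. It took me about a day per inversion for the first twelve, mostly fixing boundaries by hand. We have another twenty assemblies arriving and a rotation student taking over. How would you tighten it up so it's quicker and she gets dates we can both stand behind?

I'd automate the boundary calls, since that's where your day goes, and use your twelve curated inversions as the test set.

Extract about 20 kb either side of each breakpoint, widening if the duplication reaches the edge. Align the two regions with BLASTN or LASTZ, chain the inverted hits, and define the ends against the closest relative without the inversion. Mask transposons, realign with MAFFT, and trim by a fixed rule. Once this reproduces your twelve dates within their intervals, freeze the settings and software versions in Snakemake.

Have it produce one page per inversion with an annotated dot plot, junction read support, aligned length, sliding-window divergence, a block-bootstrap interval and an age bracket from the species tree, bearing in mind that Heliconius inversions can introgress. She then only reviews flagged cases: under about 500 aligned bases, unusually similar tracts suggesting gene conversion, dates outside the bracket, complete genes at both ends, or two copies in the uninverted relative.

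Those last two suggest an older duplication. An inversion breaking between tandem copies leaves one at each end, even if your outgroup has only one, so check your first twelve too. Treat copy divergence as an approximate maximum unless it fits the bracket and shared intergenic sequence or gene fragments point to a simultaneous origin. Otherwise, or where there's no usable duplication, report the bracket.

Keep one agreed mutation rate and generation time in the config, and record manual boundary changes in a file the pipeline reads. Have her do three of your twelve blind before starting. Also match breakpoints across assemblies first, because shared inversions only need curating once and give you a consistency check.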